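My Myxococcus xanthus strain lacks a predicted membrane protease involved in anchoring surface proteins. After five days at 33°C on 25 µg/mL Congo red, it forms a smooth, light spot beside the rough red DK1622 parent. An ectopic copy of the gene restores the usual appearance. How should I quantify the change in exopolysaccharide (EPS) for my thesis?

Most people would measure redness in ImageJ, but that number mixes EPS with growth. Your dye concentration can suppress a strain with an altered envelope, producing a light spot even when EPS synthesis is intact. The ectopic copy would correct either problem.

Quantify survival first. Plate a tenfold dilution series of all three strains on 1.5% agar with and without Congo red, using three replicates. Plating efficiency equals the viable titer with dye divided by the titer without it. Divide DK1622's efficiency by the mutant's to get fold sensitivity. There is too little evidence to predict that value for a new mutant.

Judge EPS on separate 0.5% agar plates holding either 20 µg/mL trypan blue or 50 µg/mL calcofluor white. Require similar growth across strains and little staining of a known EPS-negative strain.

If both stains fade under those conditions, your thesis can claim reduced EPS. If they match DK1622 while survival on Congo red falls, write that the mutant is dye-sensitive with no detectable EPS defect, noting that plates can miss small differences.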